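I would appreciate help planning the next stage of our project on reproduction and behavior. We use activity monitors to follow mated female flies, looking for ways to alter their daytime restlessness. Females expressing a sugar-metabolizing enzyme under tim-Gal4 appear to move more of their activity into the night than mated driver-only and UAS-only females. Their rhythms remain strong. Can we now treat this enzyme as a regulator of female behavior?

Only your experimental females are making a Gal4-driven protein. In males, tim-Gal4 expression of unrelated proteins can change the day/night split without disturbing period or rhythm strength. Whether females respond likewise is not established, and your present controls cannot tell you.

Add driven lacZ and luciferase, together with their UAS-only controls. Keep mating status, background and copy number alike, and use the same vector and insertion site if you can. Run all seven genotypes at once, roughly 32 females apiece, for five days in light-dark followed by four or more in darkness.

Convert each female's mean day activity (D) and night activity (N) to (D − N)/(D + N), treating the lighting conditions separately. Comparing lacZ and luciferase with their parental controls will show the direction and size of any general expression effect in females.

The deciding test compares your enzyme directly with those two proteins, using ANOVA and Tukey's test. Call its effect specific only if it consistently differs from both and from its parental controls, with no corresponding difference among UAS-only lines.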